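An enzymologist naturally assumes that overnight dialysis leaves a protein free of ATP. Yet a shortened DNA-unwinding enzyme can work afterwards with no fuel added, probably because it has carried bound nucleotide through the preparation. Further dialysis makes it need ATP again. In general, an addition looks unimportant when its equivalent is already present.

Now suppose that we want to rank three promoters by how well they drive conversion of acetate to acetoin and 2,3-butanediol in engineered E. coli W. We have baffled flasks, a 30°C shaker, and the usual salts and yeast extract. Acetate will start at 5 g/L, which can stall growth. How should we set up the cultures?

Whatever we add to help growth may also feed the pathway, leaving little for the intended substrate to change. Acetate corresponds to the added ATP, and yeast extract to the hidden fuel. With 5–10 g/L extract, cultures can make nearly as much product without acetate, so we could be ranking promoters on extract conversion.

An acetate-free control exposes this, but subtraction leaves almost nothing to rank. And whereas the enzyme needs only cleaning, our cells may need something in the extract's place. The replacement is known from experience: use buffered mineral medium with trace metals, vitamins and one starting dose of 0.88 g/L aspartate. Preferably, put all three promoters in a host lacking ldhA and adhE, which helps even aerobically. Run each with and without acetate, sum the two products, and rank the differences.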